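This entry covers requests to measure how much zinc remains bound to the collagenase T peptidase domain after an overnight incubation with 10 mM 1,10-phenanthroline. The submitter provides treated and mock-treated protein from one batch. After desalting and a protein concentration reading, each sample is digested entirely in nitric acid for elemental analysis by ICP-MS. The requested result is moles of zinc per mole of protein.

1. Confirm what the sample is for. Phenanthroline causes trouble when this domain must work again, because zinc, calcium or both may fail to revive it. Such experiments call for EDTA followed by both metals, with a recovery pilot because results vary among labs. Here the protein is digested and only its zinc is counted, so accept the treatment as submitted.
2. Desalt both samples identically into metal-free buffer. Free and chelated zinc would otherwise be counted as protein bound.
3. Measure protein concentration after desalting, because the column dilutes the sample and loses some material.
4. Digest the samples and a column-buffer blank in trace-metal-grade nitric acid. The blank accounts for zinc picked up from reagents and plastics.
5. Measure replicates against acid-matched zinc standards, with an internal standard to correct for drift.
6. Subtract the blank, correct for dilution and divide moles of zinc by moles of protein. Report treated and mock values together, since their difference shows how much zinc the treatment removed.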